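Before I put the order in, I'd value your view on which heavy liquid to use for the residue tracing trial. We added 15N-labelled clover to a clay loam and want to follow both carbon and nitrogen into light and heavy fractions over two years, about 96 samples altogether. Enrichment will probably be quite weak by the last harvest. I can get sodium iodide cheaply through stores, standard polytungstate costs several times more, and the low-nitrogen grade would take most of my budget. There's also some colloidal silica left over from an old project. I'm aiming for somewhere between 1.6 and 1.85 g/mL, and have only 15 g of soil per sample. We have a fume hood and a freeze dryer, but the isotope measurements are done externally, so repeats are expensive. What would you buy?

I would buy the low-nitrogen polytungstate, in a modest quantity, and recycle it. Standard grade can contain enough ammonium, sometimes with an unusual 15N signature, to shift your fractions' isotope values. That matters most when the label is weak and repeats are expensive.

I'd run it this way:

1. Choose one density for the whole trial. I'd use 1.8 g/mL, though 1.6 gives a cleaner light fraction with less mineral material and uses less salt.
2. Use 5 g of soil in 25 mL, leaving enough for bulk analysis and a repeat. At 1.8 g/mL you need about 1 kg of salt per litre, so 96 single extractions take roughly 2.4 kg without recycling. About 1-1.5 kg should do with batchwise reuse.
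3. Clean used liquid by filtration, activated carbon and sodium-form cation exchange resin, then reconcentrate it. Check its carbon and nitrogen when new and before reuse, and work from unlabelled controls towards the most enriched samples to limit carryover.
4. Rinse light fractions to below about 50 µS/cm. Drain heavy fractions well and leave them unwashed, because repeated rinsing of the sodium-saturated soil releases organic matter and understates its carbon. Freeze-dry, weigh and mill both, calculating heavy pools from the salt-inclusive mass.
5. Fractionate unlabelled soil at each harvest to give each fraction its own 15N baseline.

If the budget won't stretch, standard polytungstate is reasonable provided you buy one lot, clean it with the resin and verify that its nitrogen is negligible first, since some salt stays in the heavy fraction.

Sodium iodide is the cheap fallback and separates well at 1.6-1.7 g/mL, but can give poor nitrogen recovery and is near saturation at the top of your range. It oxidises to iodine and can extract organic matter, so keep it dark, use the hood and ask the isotope lab whether they accept iodide residues. Skip the colloidal silica, which won't reach your density.

Before committing real samples, send off a small pilot of unlabelled soil, both untreated and fractionated, to check carbon and nitrogen recovery and isotope balance. Include washed and unwashed heavy fractions, as the effect of residual salt on weak 15N signals is uncertain, and confirm that the lab accepts tungstate. If you must wash, keep it minimal and uniform. Ask the lab for its minimum nitrogen per capsule too, because salt dilutes the heavy fraction and 5 g may yield little light fraction, so you may need to use 10 g and scale up the liquid.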